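Blocking the self-cleaving NS3 protease linker TimeSTAMP while producing extracellular vesicles (EVs) can leave the cargo tethered even after washing. With Expi293F cells expressing CD63-TimeSTAMP-Cre, EVs made in 3 µM asunaprevir contain full-length fusion and almost no free Cre after purification. EVs made without the drug contain free Cre, alongside some uncleaved fusion. Neither batch releases more over three days at 22 or 37 °C. In this system, the obvious plan of blocking cleavage and then washing the drug out costs you a batch if you need soluble cargo.

Drug-free loading probably works because cleavage is slow enough for some fusion to be sorted first, since unanchored Cre is undetectable in these EVs. Why cleavage fails after purification is not established. Residual drug is one possibility, but the protease may simply be inactive in isolated EVs, so do not count on extra washing.

If you can reclone, use a Synechocystis DnaB mini-intein carrying C1A and S155D. With CD63 and Cre, it loads more fusion and more free cargo than TimeSTAMP, although cleavage remains incomplete and does not advance after isolation either.

For another anchor, cargo, producer cell or NS3 variant, make small batches with 0 and 3 µM asunaprevir before scaling up. Blot equal particle numbers before and after 24 hours at 37 °C, and rank conditions by free cargo per particle. Keep the drug only if that batch wins, and warm EVs only if the free band grows. Include an unanchored cargo control, and confirm luminal location by protease protection with and without detergent.

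Test delivery separately from loading. In HEK293 reporter cells, intein-loaded Cre EVs give no recombination on their own. Add about 50 µM chloroquine, an endosomal escape enhancer, to obtain detectable recombination. Delivery by TimeSTAMP EVs is not established, so run a reporter assay and try chloroquine first if it is negative.

Producing EVs with asunaprevir is still right when you want the cargo to stay tethered, as in an uncleaved reference for your blot. For free cargo, treat the cleaved fraction as fixed once the EVs are isolated and skip the maturation step. Harvest about 48 hours after transfection as a workable starting point, and leave asunaprevir out from transfection through purification.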